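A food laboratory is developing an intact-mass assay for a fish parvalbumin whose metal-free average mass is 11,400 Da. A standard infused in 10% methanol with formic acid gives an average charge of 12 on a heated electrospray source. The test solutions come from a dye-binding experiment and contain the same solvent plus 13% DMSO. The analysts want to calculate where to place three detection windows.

An ion of mass M carrying z protons appears at (M + 1.007z)/z, so m/z = M/z + 1.007. Acid releases the bound calcium, making the metal-free mass the right one.

Electrospray spreads the protein over many charges with intensities I(z). The mean is Σ[zI(z)]/ΣI(z), and three adjacent windows collect S(k) = I(k−1) + I(k) + I(k+1). The task is to maximise S.

However, I(z) depends on the droplet's solvent, so the standard's best k need not carry over. Although DMSO evaporates slowly, about 5–15% can lower charge even in acid-unfolded proteins. Compaction is the proposed, unproven explanation.

For 10–15% DMSO, multiply the original mean by 0.85–0.9. This gives 10.2–10.8, suggesting provisional windows at 1141.0 for 10+ and 1037.4 for 11+, with either 1267.7 for 9+ or 951.0 for 12+.

That factor has limited support and mixed agreement between labs, so measure I(z) directly in 13% DMSO with the final source settings. Choose k so that S(k) is at least as large as S(k−1) and S(k+1), with the tallest peak included. Finally, flush and repeat the DMSO-free standard to detect carryover.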